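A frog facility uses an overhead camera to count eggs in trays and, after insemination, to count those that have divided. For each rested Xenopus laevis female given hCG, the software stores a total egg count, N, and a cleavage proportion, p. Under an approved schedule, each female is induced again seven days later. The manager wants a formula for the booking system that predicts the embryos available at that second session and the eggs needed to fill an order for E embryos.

An ovary carries oocytes at all stages, and one ovulation does not appreciably reduce the number laid a week later. The second count is therefore about N. Embryos equal eggs multiplied by the proportion cleaving, so any shortfall more probably enters through that proportion, cautiously taken as 0.65p. Expected embryos are then 0.65Np, and an order requires E / (0.65p) eggs, about 1.5 times the earlier requirement. Discounting N instead would understate supply while inseminating too few. The decline is less well established than the stable count, so update 0.65 from the camera's records over several cycles.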